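Sonication is meant to release working protein-making machinery from bacteria. Enough energy gives an active extract, while too much gives a poorer one, perhaps because interfering debris and nucleic acids are released as well.

Subtractive hybridization isolates sequences enriched in one sample through two rounds of strand pairing. Prolonging the first improves selection but can leave too few unpaired strands for the second to yield a library. Both responses rise and then fall, for different reasons.

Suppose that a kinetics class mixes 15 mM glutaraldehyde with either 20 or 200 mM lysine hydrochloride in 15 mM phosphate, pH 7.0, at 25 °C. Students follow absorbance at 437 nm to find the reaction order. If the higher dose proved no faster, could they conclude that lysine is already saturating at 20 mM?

Two widely spaced settings can straddle a peak.

| Setting increased | Accompanying cost |
|---|---|
| Sonication energy | Possibly interfering material |
| First pairing time | Depleted single strands |
| Lysine hydrochloride | Probably inhibition by salt |

The class would report a plateau and miss the fastest region. In this mixture, coloration speeds up between 20 and 50 mM, then declines until 200 mM is slower than 20 mM.

They should add 50, 100 and 150 mM, and a tube with 50 mM plus 150 mM NaCl. Slowing in that tube would implicate salt. They should compare five-minute readings over half an hour, treating final conversion separately, since 100–200 mM reach the same colour by 24 hours.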